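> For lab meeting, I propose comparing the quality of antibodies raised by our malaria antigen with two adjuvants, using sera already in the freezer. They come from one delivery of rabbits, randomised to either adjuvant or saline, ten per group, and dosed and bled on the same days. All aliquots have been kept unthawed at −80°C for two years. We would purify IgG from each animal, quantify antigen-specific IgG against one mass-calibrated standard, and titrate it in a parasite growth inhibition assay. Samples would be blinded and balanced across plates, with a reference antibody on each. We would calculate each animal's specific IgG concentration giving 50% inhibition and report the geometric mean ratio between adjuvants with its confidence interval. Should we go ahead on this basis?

Your comparison depends on whether anything besides antibody quality could shift the concentration needed for 50% inhibition in one adjuvant group, so I looked for that in each step.

Serum can carry complement, inflammatory mediators and other substances that affect parasites, and adjuvants could change these unequally. Purifying IgG removes most of them. Purification brings its own acid exposure and buffer, but both groups receive the same treatment, and the saline animals will show whether processed rabbit IgG inhibits growth by itself. That also addresses the possibility that a weak responder looks potent simply because you must add more total IgG to reach a given specific concentration.

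Storage is a poor candidate for bias. IgG is generally stable for years at −80°C, and these aliquots share the same age and have never been thawed. One delivery, randomisation and common dosing and bleeding days likewise leave little room for differences in the animals or in time allowed for affinity maturation. Blinding, plate balance and the reference antibody deal with variation in the parasite assay.

The most serious candidate is the denominator. A binding assay responds somewhat to avidity as well as mass, so specific IgG is measured in equivalents of your standard, and a higher-avidity response could read as slightly more antibody. That could soften a difference in potency. However, both groups are the same species responding to the same antigen, measured against one standard, and this is the ordinary meaning of the measurement. I see nothing here suggesting a distortion large enough to warrant another assay. If one adjuvant directs more antibody towards non-inhibitory epitopes, that is part of the quality you want to detect.

Finally, each rabbit contributes one value, so the replication is real, and a geometric mean ratio suits concentrations that vary multiplicatively. Ten per group may not resolve a small difference, but your confidence interval will make that plain.

I am fairly confident the design answers your question. Yes, go ahead as proposed.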